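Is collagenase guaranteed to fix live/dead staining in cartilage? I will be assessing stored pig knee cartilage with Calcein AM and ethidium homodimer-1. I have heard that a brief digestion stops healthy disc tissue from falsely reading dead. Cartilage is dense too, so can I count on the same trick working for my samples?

No, it is unproven in cartilage. Direct staining misses most live cells in bovine outer annulus, and digestion lifts healthy readings to roughly 90%, but density may not be the reason.

Split fresh cartilage, give half 1 mg/mL Collagenase P for 1 hour at 37°C, and stain both halves. Two high readings make digestion unnecessary, while two low ones need MTT/DAPI to tell injury from failed staining. Adopt digestion for your stored samples when it alone gives high viability and digested killed cartilage stays near zero.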